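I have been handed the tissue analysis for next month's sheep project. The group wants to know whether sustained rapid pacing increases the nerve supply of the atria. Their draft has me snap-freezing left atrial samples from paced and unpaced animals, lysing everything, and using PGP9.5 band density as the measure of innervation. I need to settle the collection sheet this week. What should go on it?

My lysate will be mostly muscle with very little nerve, so I need to know which cells make the band. In mouse myocardium, cardiomyocytes make about three quarters of the PGP9.5, which is UCHL1. I can't assume that figure for sheep, let alone their atria, but I can't assume the signal is neuronal either. Supposing nerves gave a fifth of it, doubling their contribution would add just 20%, and a 25% rise in the remainder would look identical.

So I need intact tissue from paced and unpaced animals alike. I'll label sections for PGP9.5 and sarcomeric α-actin, lock the exposure and run an isotype control. Myocytes brighter than that control would mean muscle is in my band. Dim ones wouldn't clear it, because a trace in every myocyte adds up.

Measuring fibers seems my best bet for innervation. I'll add tyrosine hydroxylase and vesicular acetylcholine transporter, then divide fiber area outside myocytes by myocardial area at the same atrial sites.

The sheet will say to fix half of each sample for fiber measurements and freeze half for "total atrial UCHL1."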